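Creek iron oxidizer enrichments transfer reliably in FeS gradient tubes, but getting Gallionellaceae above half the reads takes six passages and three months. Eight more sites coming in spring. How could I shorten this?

My best bet is to run dilution series straight from the field sample, in liquid tubes with an FeS-free shelf. Gallionellaceae are often abundant in fresh floc, so dilution can remove competitors that ordinary transfers carry along. I'd aim for two or three passages.

In liquid, cells sink with their oxides, and the shelf keeps them off the nearly anoxic FeS. Set 1 to 2 mL of medium with 0.5% agarose in a 10 mL tube, tilt 45°, and set 0.5 to 0.8 mL of FeS plug on one side. Add 4 mL of liquid medium matched to the creek's major ions, leaving air above. Check oxygen and Fe(II) at the shelf against creek values in uninoculated tubes.

Collect the youngest, pale orange surface floc with a syringe, keep it cold, and inoculate within a day. Disperse it well and run tenfold dilutions to 10⁻⁷ in triplicate, near creek temperature and pH. At two weeks, take about 10 µL of shelf deposit from the most dilute tube with cells, and dilute again. Pick semisolid bands earlier, often at five to ten days, before heterotrophs catch up.

Check your existing reads too. If heterotrophs such as Pseudomonas dominate, they may be living on agarose impurities, so liquid should help. If sulfur oxidizers such as Thiobacillus or Sulfuricurvum dominate, switch to iron carbonate plugs.

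Shelves may not suit every creek, especially below about 25 µM oxygen, so before spring, run the same dilutions in both tube types from one creek. Freeze material at every passage and use Gallionellaceae versus total 16S qPCR to choose lines without waiting for sequencing. Keep one ordinary transfer line per new site as insurance, especially if you want diversity, because dilution favours the commonest strain that can grow.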